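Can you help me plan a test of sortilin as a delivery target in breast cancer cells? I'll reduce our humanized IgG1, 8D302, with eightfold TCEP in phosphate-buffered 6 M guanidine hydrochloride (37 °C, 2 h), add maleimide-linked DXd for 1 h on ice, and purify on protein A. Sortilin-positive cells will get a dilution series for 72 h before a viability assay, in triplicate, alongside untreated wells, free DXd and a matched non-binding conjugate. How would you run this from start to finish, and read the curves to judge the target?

Cysteine conjugation relies on IgG staying folded, so TCEP opens only its four interchain disulfides. That usually preserves binding, but 6 M guanidine unfolds the antibody and exposes internal disulfides, which maleimide then caps permanently. Expect misfolded, aggregated material, poor protein A recovery and curves that cannot judge sortilin.

Omit the guanidine. Reduce in PBS with EDTA, conjugate, quench with N-acetylcysteine, purify and buffer-exchange, treating the control antibody identically. Confirm drug loading, monomer content and sortilin binding. Dose roughly 0.01–100 nM, normalise to untreated wells and fit IC50s, extending beyond 72 hours if free DXd kills weakly. Substantially greater potency than the non-binding conjugate, lost after sortilin knockout, would support the target.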